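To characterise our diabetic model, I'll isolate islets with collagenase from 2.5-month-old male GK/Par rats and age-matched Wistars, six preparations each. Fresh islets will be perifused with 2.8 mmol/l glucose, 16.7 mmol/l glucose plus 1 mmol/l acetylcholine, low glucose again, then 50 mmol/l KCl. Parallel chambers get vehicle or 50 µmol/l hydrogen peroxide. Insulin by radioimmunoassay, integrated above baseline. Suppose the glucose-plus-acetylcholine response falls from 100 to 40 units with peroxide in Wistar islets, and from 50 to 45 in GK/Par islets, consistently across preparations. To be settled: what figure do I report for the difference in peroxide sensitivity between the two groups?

Let's put each group against its own vehicle control, since they start from different responses. Wistar islets go from 100 to 40, losing 60%. GK/Par islets go from 50 to 45, losing 10%. The raw losses of 60 and 5 units would mix peroxide sensitivity with the twofold difference in starting secretion, so we want the fractional losses.

Could the GK/Par response simply have no room to fall? We have already subtracted baseline, and 50 units remain. With Wistar sensitivity, that would drop to 20, which we should readily distinguish from 45. An assay floor would have to sit near 45 to explain the result, yet we measure 40 in the treated Wistars. The remaining GK/Par secretion may rely more on acetylcholine, which could help explain its resistance, but the measured difference for this stimulus would still hold. The KCl response will help us see whether peroxide acts before or after depolarisation.

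We might also wonder whether the difference comes from genetic background rather than diabetes. GK rats were bred from Wistars, but they carry many fixed genetic differences, and this design cannot separate those from the effects of hyperglycaemia. That would matter if we claimed that diabetes causes the resistance. We are characterising the model, though, so inherited differences are part of what we set out to measure and do not alter the figure.

We report that 50 µmol/l peroxide inhibits the glucose-plus-acetylcholine response by 60% in Wistar islets and 10% in GK/Par islets, so inhibition is 50 percentage points lower in GK/Par. We calculate the inhibition for each preparation from its paired chambers, give the confidence interval for the difference using six preparations per group, and show the absolute responses alongside. GK/Par islets are markedly less sensitive to peroxide under these conditions.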